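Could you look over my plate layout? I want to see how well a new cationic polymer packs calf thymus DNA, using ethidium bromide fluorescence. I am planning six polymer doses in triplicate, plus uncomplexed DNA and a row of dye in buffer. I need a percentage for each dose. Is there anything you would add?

Add all six doses with dye but no DNA. Certain short-polylysine copolymers can suppress ethidium's background by about a quarter, so your buffer row could exaggerate packing. Whether your polymer does likewise needs testing.

Set any drop beside both your net uncomplexed-DNA signal and the signal left after packing. If it is insignificant beside both, keep your buffer row as the blank. Otherwise, accepting that a gain in accuracy isn't assured, report the percentage remaining as 100 × (sample − same-dose polymer blank)/(uncomplexed DNA − dye in buffer).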